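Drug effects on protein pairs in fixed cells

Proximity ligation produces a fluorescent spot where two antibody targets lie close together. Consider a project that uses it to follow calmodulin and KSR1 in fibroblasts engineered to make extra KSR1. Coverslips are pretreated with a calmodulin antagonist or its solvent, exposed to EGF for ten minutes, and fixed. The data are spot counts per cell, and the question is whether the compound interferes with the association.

The customary analysis compares the two stimulated groups and looks for fewer spots with drug. Its weakness is the assumption that the stimulated control still contains complex. EGF quickly separates calmodulin from KSR1, so that control may be close to background. CGS9343B prevents the separation without changing the resting association. An effective antagonist can therefore produce the spottier coverslip.

Begin by validating detection in resting cells, using single-antibody controls and, ideally, cells lacking KSR1 to define background. Binding requires calcium, so avoid chelating rinses before fixation.

Next, fix drug-free cells after 0, 1, 5 and 10 minutes of EGF. Everything else depends on learning whether spots appear or disappear. Select a time at which the change is complete.

Then prepare solvent and antagonist coverslips, both resting and stimulated, in three or more independent experiments. For each cell, divide background-corrected spots by a separate measure of KSR1 abundance. Average within each experiment and scale resting solvent to 1. Calling this value R, calculate for each treatment:

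ΔR = R(EGF) − R(resting)

A ΔR near −1 with solvent and near 0 with drug, from similar starting values, indicates blocked release. A shifted starting value shows that the drug affects the resting association.

Verify that pretreatment spares viability, protein abundance and KSR1's resting association with MEK and ERK. Stain for activated receptor as well, since an upstream block would also preserve spots. Finally, score active ERK at the membrane and in the cytoplasm, because persistent complex can accompany reduced membrane signaling.

Spots report proximity and cannot show that a drug directly stabilizes binding. Immunoprecipitation in 1 mM calcium is a useful cross-check, as the difference can outlast lysis. The pattern has little support beyond one compound in one overexpressing line, so repeat with a chemically distinct antagonist and native KSR1 levels.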